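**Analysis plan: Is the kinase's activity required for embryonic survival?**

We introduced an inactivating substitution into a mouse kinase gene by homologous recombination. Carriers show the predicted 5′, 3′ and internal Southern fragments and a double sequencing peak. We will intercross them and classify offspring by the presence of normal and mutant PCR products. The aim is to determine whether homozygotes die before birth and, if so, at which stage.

Before interpreting missing homozygotes as deaths, we will count gene copies. A tandem duplication extending beyond the probed fragments could preserve normal sequence on the targeted chromosome, making living homozygotes type as heterozygotes.

Using digital PCR that detects both versions, we will calculate each parent's copy number as 2 × (parental target/reference) ÷ (wild-type target/reference). If it is two, survival analysis proceeds. If it is three, we will retype offspring by dosage, expecting four copies in homozygotes, and withhold conclusions about kinase activity because the allele may still produce normal enzyme.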